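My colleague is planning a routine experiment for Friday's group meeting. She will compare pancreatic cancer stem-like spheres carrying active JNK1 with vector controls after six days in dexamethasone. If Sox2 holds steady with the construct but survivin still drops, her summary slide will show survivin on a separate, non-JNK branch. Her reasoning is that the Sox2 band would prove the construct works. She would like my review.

The Sox2 conclusion would stand, but the separate branch would not. In these cultures, Sox2 relies mainly on JNK1 and survivin mainly on JNK2, so even a fully working JNK1 construct leaves survivin falling. Her design tests only one member of the suppressed family.

She should transfect three sets of cells with JNK1 siRNA, JNK2 siRNA or a nontargeting control, then blot Sox2, survivin and both isoforms. She should expect survivin to track JNK2. For Friday, I recommend removing the branch, labeling survivin "not restored by JNK1," and presenting those knockdowns as her next experiment.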